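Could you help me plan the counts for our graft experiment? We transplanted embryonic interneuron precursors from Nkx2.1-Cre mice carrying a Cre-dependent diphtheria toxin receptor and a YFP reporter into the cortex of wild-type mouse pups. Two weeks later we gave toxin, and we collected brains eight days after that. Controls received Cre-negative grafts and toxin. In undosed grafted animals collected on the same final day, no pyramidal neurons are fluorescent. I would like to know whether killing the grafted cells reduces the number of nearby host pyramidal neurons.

Your hosts are wild type, which means the pyramidal neurons you are counting have no receptor allele to switch on at any age.

I would be wary of a final-day reporter if the whole animal carried both the driver and the conditional receptor. In that design, a population can be weakly labeled at dosing, be killed directly, and look negative in later reporter sections. Here only donor cells can become sensitive, so you need no earlier map or daily death series to settle that question.

Proceed with the standard analysis:

1. Confirm graft depletion by comparing YFP cell numbers in dosed and undosed recipients.

2. With the slides coded, count host pyramidal neurons by layer in fixed-width strips at matched distances from the injection site.

3. Calculate 100 × ablated count / control count, using the toxin-treated recipients of Cre-negative grafts and treating each mouse as one replicate.

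If host numbers fall, report that as a secondary effect of killing the graft, which could include both lost support and the local response to dying cells.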